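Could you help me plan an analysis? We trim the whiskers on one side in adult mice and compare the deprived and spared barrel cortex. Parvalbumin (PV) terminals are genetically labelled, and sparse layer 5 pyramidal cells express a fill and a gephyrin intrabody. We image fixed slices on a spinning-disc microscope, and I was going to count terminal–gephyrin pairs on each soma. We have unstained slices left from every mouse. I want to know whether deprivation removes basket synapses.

Define your synapses by presynaptic markers and GABA-A receptors, and make gephyrin a separate measurement. Roughly 20–35% of verified inhibitory synapses on these somata have no detectable gephyrin, and with an intrabody about 60% of apposed PV boutons may show none. Some of those contact neighbours, but others are real, typically smaller synapses. If trimming merely reduced gephyrin content, your pair count would report synapse loss.

First, stain the spare slices for VGAT and the receptor α1 subunit. With the fill and PV label, that leaves gephyrin as a fifth channel. If you cannot separate five, measure it in a companion series.

Next, reconstruct each soma and mark all touching PV/VGAT boutons with gephyrin switched off. Expect something like 125 appositions per layer 5 soma. Rerun with several minimum sizes, because a strict cutoff brings back the bias against gephyrin-negative boutons.

Then accept contacts where α1 lies between the bouton and your cell. This rule is adapted from array tomography and needs validating on your microscope. Shift the receptor channel to estimate chance pairing, and choose a distance limit at which real pairing clearly exceeds it.

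Only now reveal gephyrin, and score it as detected or undetected through every plane of each contact. Do not tune for complete overlap. Bright dendritic puncta at the same depth argue against labelling failure.

Finally, report appositions, confirmed synapses and the gephyrin-positive fraction by cell, hemisphere and mouse, without a fixed correction factor. Fewer confirmed synapses would support loss. A stable count with a lower fraction would point to altered gephyrin, without showing that those synapses are silent.

The evidence behind these proportions is limited, and not every laboratory finds the same. Check some gephyrin-negative contacts from both hemispheres by array tomography or serial electron microscopy before presenting absolute numbers.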